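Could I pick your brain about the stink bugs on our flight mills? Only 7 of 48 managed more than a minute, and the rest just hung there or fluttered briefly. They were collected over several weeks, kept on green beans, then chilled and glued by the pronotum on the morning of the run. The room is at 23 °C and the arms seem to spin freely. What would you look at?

I'd suspect the morning chilling and gluing first, then the bugs' condition. Bear in mind that many stink bugs make only short flights even on a good mill, so 7 of 48 may be less abnormal than it looks.

- Recovery may be too short. Mount them the day before with minimal or no chilling, and leave them overnight with water.

- Glue or posture may be obstructing the wings. Use a tiny dot, clear of the wing bases and scutellum, and check that each bug hangs level and can open both pairs.

- The room is on the cool side. Try 26 to 28 °C with bright light.

- Age, feeding and diapause probably vary across your collections. See whether the seven fliers share a date or sex, and standardise holding time, with a day off beans before testing.

- They may need a cue. Let each grip a scrap of paper, then pull it away and give a puff of air. Record for several hours or overnight, since some start late.

The quickest check is to toss about ten unchilled, unglued bugs in a warm, bright cage, then mount them and retest. If they fly free but not tethered, work on the mounting, and check arm balance with a bug attached. If they won't fly either way, compare freshly collected bugs and dissect a few for flight muscle condition.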